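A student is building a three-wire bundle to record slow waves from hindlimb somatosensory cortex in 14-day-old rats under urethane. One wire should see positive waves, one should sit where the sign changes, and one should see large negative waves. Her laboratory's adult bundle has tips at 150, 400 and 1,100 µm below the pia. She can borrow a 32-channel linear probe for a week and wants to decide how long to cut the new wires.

The depth at which a slow wave changes sign depends on which synaptic currents dominate, and these keep maturing after the layers reach roughly adult thickness.

**1. Can she reuse or shorten the adult bundle?**

She should do neither. Adult delta reverses abruptly near 400 µm, in layers II–III, and is most negative in layer V. At days 14–16, middle-layer sinks are still weak and a layer VI generator dominates, with passive return currents making upper layers positive. The reversal is gradual and lies around 750–900 µm, in layers IV–V. Her middle wire would be 350–500 µm too shallow and would see positive waves. Shortening it would increase the error.

**2. How should she choose the lengths?**

Her provisional targets are 200 µm for positive waves, 850 µm for the minimum and 1,500–1,600 µm for layer VI negativity. The outer two are anatomical estimates. Before cutting, she should record several pups of this age with the probe spanning the cortex. The reference should be distant, such as a neck wire, because a nearby one distorts the profile. She then aligns each profile to the pia, filters at 0.5–3 Hz and computes mean squared voltage at each depth. She finds the trough, confirms that simultaneous waves have opposite signs across it, and takes the median depth across pups, noting the spread.

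**3. How can she check the result?**

She should assign layers from marked tracks, dividing histological depths by the shrinkage factor, √(section area after processing/area before). For unclear profiles, she computes current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where V is voltage, z is depth and h is contact spacing. Sinks should be mainly deep. Weak signals, a broad minimum and no clear deep power peak are all plausible at day 14, and some pups barely show a reversal. The targets rest on few animals, one area and one anaesthetic, so her own profiles should decide.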